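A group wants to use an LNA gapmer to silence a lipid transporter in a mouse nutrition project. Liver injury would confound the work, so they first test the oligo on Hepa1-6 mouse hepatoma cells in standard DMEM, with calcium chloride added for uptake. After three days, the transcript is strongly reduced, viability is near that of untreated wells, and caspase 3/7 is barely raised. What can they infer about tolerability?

The usual inference, that knockdown with survival means safety, overlooks how cells survive. Viability requires ATP from respiration or glycolysis. Toxic gapmers appear to injure mitochondria, but glucose-fed hepatoma cells compensate through glycolysis, so the signals barely move. Galactose forces respiration, so the same injury should become visible.

Therefore, dose for two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Divide background-subtracted signals by those of oligo-free cells in that medium. Gapmer evidence is narrow, so confirm that known toxic and tolerated oligos separate in Hepa1-6.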